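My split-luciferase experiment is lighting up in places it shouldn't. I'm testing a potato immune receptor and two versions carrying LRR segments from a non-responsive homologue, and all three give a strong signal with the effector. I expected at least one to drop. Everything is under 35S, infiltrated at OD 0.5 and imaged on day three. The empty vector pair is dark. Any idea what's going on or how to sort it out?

Most likely you're expressing enough protein to hide any differences. Three days under 35S at OD 0.5 can let weak binders, or just neighbours in the same compartment, reconstitute luciferase. A dark empty vector pair doesn't exclude that, because the unfused halves may accumulate poorly. It's also possible that all three really bind: your swaps may miss the contact region, or the homologue may bind the effector without being activated.

The quickest way to tell is to test the effector against the full non-responsive homologue and an unrelated receptor, and your three receptors against an unrelated effector with similar localisation. Blot to confirm that these controls are expressed. If the unrelated pairs glow, you have background. If they stay dark but the homologue glows, binding may well be shared, and your swaps wouldn't be expected to remove it. If the homologue is dark too, the chimeras probably retain the binding site, so try other segments and reciprocal swaps.

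In the same run, try ODs of 0.05, 0.1 and 0.25 per construct, keeping total density constant with an empty vector strain, and image at 36 to 48 hours. Leave out p19 if you use it. Put the wild-type pair on every leaf, rotate positions and use at least six leaves. Apply 1 mM luciferin, wait five to ten minutes in the dark and keep the timing consistent. Check your existing images for saturated pixels as well, since saturation makes different signals look identical. Leaf discs in a plate reader will give you better numbers.

I'd also check whether each chimera still triggers cell death with the effector, because one that does has clearly kept recognition. Dying tissue gives less light, which can pull the wild-type signal down towards that of a weaker binder, so read before any collapse.

If the negative controls still glow at low density, move to a weaker promoter or swap the luciferase halves, and use co-IP as an independent check.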